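Silence the upstream network with glutamate antagonists when stimulating its axons

In two-chamber neuronal cultures joined by microchannels, silencing the upstream chamber with tetrodotoxin (TTX) removes about nine in ten downstream responses to channel stimulation, even with fluid counterflow. The downstream spontaneous firing rate stays normal, so it gives no warning. With the glutamate antagonists CPP and CNQX upstream, expect upstream responses to vanish while downstream evoked spiking stays near baseline. The antagonists are your best bet.

This is not a like-for-like comparison: the TTX expectation rests on older cultures and on counting network responses rather than spikes, and either could contribute to the contrast. The likely reason for the loss is that TTX enters the channels and blocks the stimulated axons, although older cultures might instead need upstream bursts to respond. Glutamate antagonists leave axons excitable.

This procedure is workable:

1. Record baseline spontaneous and evoked activity. Use 200 biphasic pulses of ±800 mV, 260 µs per phase, 3 seconds apart.
2. Run a sham medium exchange and repeat the recording. Discard the first 20 minutes after any handling.
3. Add CPP plus CNQX upstream at a final concentration of 50 µM.
4. Keep the downstream fluid level about 2 mm higher, roughly 17 Pa, to oppose drug spread. Do not assume this protects the channels.
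5. Repeat the stimulation and count spikes 10–300 ms after each pulse in both chambers. Look for residual upstream firing, because synaptic blockade spares intrinsic and directly evoked spikes.

Expect large downstream responses to peak about 20 ms earlier, and large spontaneous bursts to weaken slightly and come about 30% closer together, whether from the blockade, handling or elapsed time. The responses include recurrent activity, so a monosynaptic claim needs early, time-locked spikes that disappear under downstream receptor blockade.

This holds for dense embryonic mouse hippocampal cultures in a chip with asymmetric channels, using 1 µM TTX at about three months in culture or the antagonists at three to seven weeks. Check before relying on it with other cells, geometries or ages, especially in networks driven by other transmitters.

Anyone in those situations, or needing to attribute the loss specifically to TTX, should measure both response counts and spike counts in one culture at baseline, after sham exchange, under upstream antagonists, and with TTX added on top. Loss only after TTX favors the antagonists, whereas loss under the antagonists points to leakage or dependence on upstream bursts.

TTX remains suitable for removing upstream input while you study the downstream spontaneous firing rate, which holds steady for about three hours. When you stimulate the connecting axons, use CPP plus CNQX by default.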